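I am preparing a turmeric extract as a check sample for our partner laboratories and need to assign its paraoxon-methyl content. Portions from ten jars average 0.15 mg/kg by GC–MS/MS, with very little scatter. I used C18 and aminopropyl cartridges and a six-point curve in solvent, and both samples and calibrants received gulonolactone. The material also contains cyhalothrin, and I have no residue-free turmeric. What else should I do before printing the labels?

Check for bias first, because agreement between jars cannot reveal an error they all share. In herbal extracts, paraoxon-methyl, like fenchlorphos oxon, can give about half the response it gives in solvent, contrary to the enhancement expected of oxons. Your material could contain nearer 0.3 mg/kg. Gulonolactone may itself produce this loss in combination with matrix, although that explanation is unproven and turmeric needs its own check.

Spike portions before extraction and after cleanup, and prepare equivalent solvent standards. Inject triplicates with and without protectant, then subtract the native signal. Dividing the post-cleanup response by the solvent response reveals suppression. Dividing the pre-extraction response by the post-cleanup response reveals preparation losses.

Since you lack a blank, assign the value by standard addition. Add zero and at least three increasing amounts to equal portions before extraction, and plot response against added concentration. Provided the response is linear, the intercept divided by the slope gives the content. Confirm with independent spikes, requiring 70–120% recovery and RSD within 20%.

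Evaluate cyhalothrin separately, because the same protectant may improve its result.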